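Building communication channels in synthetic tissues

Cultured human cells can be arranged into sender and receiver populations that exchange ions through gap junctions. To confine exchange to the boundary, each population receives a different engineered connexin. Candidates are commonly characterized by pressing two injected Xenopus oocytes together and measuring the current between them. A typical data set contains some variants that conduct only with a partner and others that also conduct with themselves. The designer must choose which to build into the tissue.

Selectivity should be judged in cells resembling the final host. A variant can form junctions with itself in oocytes yet produce none that are detectable in mammalian cells or animals, so rejecting every oocyte positive risks losing useful proteins. The mismatch is sparsely documented and unexplained, and other positives may well carry over. Oocytes remain suitable for describing gating and rectification.

Begin with a docking screen. Express green and far-red connexin fusions in separate HEK293FT cultures, mix them, and analyse them by flow cytometry with doublets gated out. Because cells engulf docked junctions, docking produces two-coloured cells:

Score = 100 × dual-labelled cells / transfected cells.

Run about six replicates of every variant with itself, its partner, Cx36 and Cx43. Expect approximately 1–3% for incompatible combinations and 12–25% for compatible ones, and always include known incompatible controls. Inspect membrane localization, as poor trafficking can imitate selectivity.

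Next, measure function by dual patch clamp, using a Cx43/Cx45 double knockout to remove masking native currents. About ten pairs per condition is a reasonable start. From a holding potential of −45 mV, step one cell between −160 and +70 mV. Test junctional current at the largest voltage difference against untransfected knockout pairs by rank-sum tests with a multiple-comparison correction.

The mammalian results govern the choice, even when oocytes disagree. Accept partners that couple to each other while each stays at background with itself, provided the uncertainty excludes leakage that would blur the boundary. Redesign those whose unwanted coupling persists.

Lastly, verify the choice in the assembled tissue, and in animals if it will be grafted. Compare untreated preparations, the intended pair and each variant placed on both sides. Only the intended pair should add transmission. Indirect readouts can overlook weak coupling, which requires direct paired recording, and docking assays cannot exclude coassembly with native Cx36. A non-mammalian tissue needs a deciding assay matched to its own host.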